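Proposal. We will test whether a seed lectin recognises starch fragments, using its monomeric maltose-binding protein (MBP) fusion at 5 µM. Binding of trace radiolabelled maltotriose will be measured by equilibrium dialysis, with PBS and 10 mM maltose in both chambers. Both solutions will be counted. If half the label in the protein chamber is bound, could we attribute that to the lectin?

Review. Loss of label to the membrane is a common objection, but counting both solutions avoids mistaking it for binding. I also considered your use of a weaker ligand to block a stronger one. That can fail on surfaces, probably because clustered proteins make several contacts at once. On arrays, 10 mM maltose can leave MBP on maltotriose and longer chains, mimicking lectin specificity, so 10 mM maltotriose is the better blocker there.

Your protein, however, is monomeric and both sugars are free, so ordinary single-site competition applies. Maltose shifts the tag's Kd for maltotriose about 10,000-fold, from 0.16 µM to 1.6 mM. At 5 µM, the tag would hold roughly 0.3% of the label, nowhere near half. You could attribute such a result to the lectin, so proceed with maltose, but recheck a negative result with a different tag and no competitor, since maltose may also inhibit a starch-binding lectin.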